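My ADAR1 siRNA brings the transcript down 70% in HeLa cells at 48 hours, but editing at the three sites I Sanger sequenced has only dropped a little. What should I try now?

Try a longer knockdown first, because ADAR1 protein and previously edited RNA outlast the message. Transfect again at 48 hours with 10 to 20 nM siRNA, then harvest at 96 hours for RNA and a western, alongside a non-targeting control.

1. If protein persists, the remaining enzyme is probably enough to maintain editing. Switch to another siRNA or a pool targeting both p110 and p150, aiming for 90% depletion.
2. If protein is nearly gone, your sites may be very efficient substrates or edited by ADAR2, which can sustain even Alu editing, especially in introns. Its contribution varies, so check an established ADAR1 site such as AZIN1 S367G, and if that falls while yours hold, add an ADAR2 siRNA alongside the ADAR1 one.

Sanger traces can blur changes of five percentage points or so, so use amplicon sequencing for weakly edited sites. If knockdown remains insufficient, move to CRISPR.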